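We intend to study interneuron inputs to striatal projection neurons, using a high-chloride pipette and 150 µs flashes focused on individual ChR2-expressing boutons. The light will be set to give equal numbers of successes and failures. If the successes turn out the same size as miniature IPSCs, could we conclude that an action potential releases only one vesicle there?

Not yet. You would be inferring normal output from a borderline stimulus delivered to the output site, and such a stimulus may itself limit the response.

At cerebellar mossy fiber terminals, threshold light can give late, miniature-sized events where a normal spike releases several vesicles, probably because slow depolarization reduces calcium entry. Evidence across labs is mixed, and your boutons may differ, but the same result could make you undercount vesicles.

Check each bouton across increasing energies, with 80–100 trials per level, keeping the spot small to isolate it. Watch whether successes enlarge and their timing tightens. Compare with miniatures only where amplitude and failure rate have both plateaued, and compare with electrically evoked currents too. Block by TTX won't prove normal release. Your interpretation gains support only if plateau successes remain miniature-sized.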